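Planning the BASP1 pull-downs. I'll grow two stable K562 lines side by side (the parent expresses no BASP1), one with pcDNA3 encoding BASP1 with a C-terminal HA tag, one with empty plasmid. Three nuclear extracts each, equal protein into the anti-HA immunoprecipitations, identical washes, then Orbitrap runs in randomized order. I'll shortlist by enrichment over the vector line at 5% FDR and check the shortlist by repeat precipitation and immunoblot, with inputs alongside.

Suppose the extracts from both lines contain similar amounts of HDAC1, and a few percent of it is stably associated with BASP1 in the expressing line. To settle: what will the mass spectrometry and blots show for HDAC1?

HDAC1 should be enriched in the BASP1-HA pull-downs and should make the shortlist. The blots should show similar HDAC1 bands at roughly 60 kDa in both inputs, a clear band in the BASP1-HA precipitate, and little or none in the vector precipitate.

Is a few percent enough to see? It would be too little if HDAC1 were scarce or stuck to the beads in comparable amounts. But HDAC1 is an abundant nuclear protein, and a few percent of the amount in a typical extract is comfortably within reach of an Orbitrap or an immunoblot, even with incomplete recovery. Washed beads usually retain a much smaller fraction nonspecifically, and with equal inputs and identical washes, that background should be similar in both lines. The stably associated pool will survive washing and add to it only where BASP1-HA is present.

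In the mass spectrometry, expect BASP1 among the strongest hits, with several HDAC1 peptides at lower intensity but consistently above the vector samples across the three extracts. The exact fold enrichment will depend on how low the background is.

On the blots, the strength of the precipitated band will depend on loading. As a rough example, if 3% of HDAC1 is bound and half of that is recovered, the whole eluate will match a 1.5% input lane. The unbound fraction will show no obvious depletion, since nearly all the HDAC1 stays there.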